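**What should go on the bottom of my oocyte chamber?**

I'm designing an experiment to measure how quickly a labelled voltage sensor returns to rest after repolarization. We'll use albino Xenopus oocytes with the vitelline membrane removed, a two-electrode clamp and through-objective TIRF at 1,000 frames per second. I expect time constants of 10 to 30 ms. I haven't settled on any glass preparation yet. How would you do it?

**Best answer**

The usual question is which way to turn the pigmented pole for imaging, but albino oocytes spare you that choice.

What concerns me is that your optics select the region with the worst access to the bath. Stored charge has to drain away before a voltage can change, and it drains slowly when its only exit is a long, tight passage.

An unprotected oocyte membrane creates that passage by sealing onto clean glass. After your amplifier reports repolarization, the footprint will remain partly depolarized, plausibly for ten milliseconds or more. That overlaps your expected range, so the sensor's return would look too slow and its activated state too stable.

Build in room for saline with a polymer cushion that fits inside the roughly 100 nm evanescent field. Albumin blocking addresses stickiness but supplies hardly any room. Use high-molecular-weight polyethylenimine, which works in practice even though its charge puts it in the same family as adhesive coatings.

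Start with piranha-cleaned coverslips, well rinsed and stored in water. Piranha requires training, a hood and protective equipment, and must never be sealed or meet organics. Dry a coverslip under nitrogen, add a cured silicone chamber, and fill it with 750 kDa polymer at about 8.6 mg/mL in saline. Wait 30 minutes, rinse extensively, and lower the peeled oocyte into the filled chamber.

Finally, measure the footprint's voltage response using di-8-ANEPPS, with bare glass for comparison. For a 10 ms transition, aim for a charging time of about 2 ms or less.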